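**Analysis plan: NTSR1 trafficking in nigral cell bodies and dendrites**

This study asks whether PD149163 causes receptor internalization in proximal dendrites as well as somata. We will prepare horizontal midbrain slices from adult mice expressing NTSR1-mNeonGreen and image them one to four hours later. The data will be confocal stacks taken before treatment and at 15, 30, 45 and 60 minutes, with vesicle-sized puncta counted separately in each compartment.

A slice's first puncta count can already include internalization caused by preparation, probably through release of endogenous neurotensin. Subtracting that count cannot restore the surface receptors that were lost, so the baseline must be protected at the bench.

The primary analysis will therefore use slices recovered and held in the reversible antagonist SR48692 (1 μM). Each will enter drug-free ACSF only on reaching the imaging chamber, and will receive 10 μM PD149163 after its initial stack. A clear response is expected at this concentration despite residual antagonist.

For each compartment, the outcome is the count at each time minus the same slice's initial count, with slices nested within animals. We will compare this change with those in slices given no agonist and slices maintained in antagonist, both of which should be stable or decline a little.

Because the case for pretreatment rests on limited, qualitative observation, a pilot will compare starting counts and responses with and without it. We will not estimate potency or onset rates, which incomplete washout could bias.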